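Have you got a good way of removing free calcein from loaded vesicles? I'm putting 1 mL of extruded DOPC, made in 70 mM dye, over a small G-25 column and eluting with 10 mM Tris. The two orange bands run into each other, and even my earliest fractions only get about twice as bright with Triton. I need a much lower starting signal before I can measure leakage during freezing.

The first thing to fix is your elution buffer. Neutralised 70 mM calcein is roughly 300 mOsm/kg, depending on how it was made, whereas 10 mM Tris is under 20. That imbalance makes the vesicles swell and leak on the column. A 1 mL load is probably also too large for your bed.

1. Equilibrate and elute with 10 mM Tris, about 150 mM NaCl and 1 mM EDTA at pH 7.4. If possible, measure the dye solution's osmolality and adjust the NaCl to match. Use this buffer for the assay too.

2. Load no more than about 5% of the bed volume. That means 0.3 to 0.4 mL on a PD-10, or your full 1 mL on 20 to 25 mL of Sephadex G-50 in a long, narrow column.

3. Collect 0.25 to 0.5 mL fractions. The vesicles come first as a dull orange band, followed by free dye that turns bright yellow-green as it dilutes. Pool only the leading fractions and repeat on a clean column if necessary.

4. Read at about 495 nm excitation and 515 nm emission, before and after 0.1% Triton. Keep released calcein below a few micromolar, since inner filtering or detector saturation can hide the increase. Aim for a rise of around tenfold or better.

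If the ratio improves on dilution alone, the reading was the problem. A high, steady baseline that falls after a second column indicates leftover free dye, while a climbing baseline indicates leakage, so recheck osmolality and then try fresh DOPC. Overnight dialysis at 4 °C against several changes of matched buffer is a good fallback.

For freezing, purify on the day and keep an unfrozen control. Include any cryoprotectant in your osmotic matching, and consider HEPES, since Tris pH shifts considerably on cooling.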